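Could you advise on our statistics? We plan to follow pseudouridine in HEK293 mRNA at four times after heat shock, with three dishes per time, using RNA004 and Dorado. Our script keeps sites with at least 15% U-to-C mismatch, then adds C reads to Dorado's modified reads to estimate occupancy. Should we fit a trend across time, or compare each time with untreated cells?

Either model depends on what the script feeds it, and the script treats a misreading as a measurement. Misreadings belong to the equipment and software as much as to the molecule. Once those improve, the molecule may be read correctly and leave no such trace.

Pseudouridine was often misread as C with RNA002, but RNA004 basecalling largely removes that signature. Your filter can therefore discard heavily modified sites, including ones that respond to heat. Meanwhile, the added C reads may come from variants or mismapping, inflating occupancy at the survivors. Labs have had mixed results here, so check a few of your target sequences as modified and unmodified oligonucleotides. Strong Dorado calls with little mismatch on the modified versions would confirm the problem.

Remove both the filter and the addition. Exclude genomic variants, and require 20 valid reads per sample, meaning reads that match the reference and are classified as modified or canonical. Run unmodified in vitro transcripts with the same model and thresholds. From each site's modified fraction, subtract their false-positive rate for the 9-mer centred on it. Keep sites reaching 20% at any time, and compare each time with untreated cells, since the response may reverse. Label a site high confidence only when an independent method supports it.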